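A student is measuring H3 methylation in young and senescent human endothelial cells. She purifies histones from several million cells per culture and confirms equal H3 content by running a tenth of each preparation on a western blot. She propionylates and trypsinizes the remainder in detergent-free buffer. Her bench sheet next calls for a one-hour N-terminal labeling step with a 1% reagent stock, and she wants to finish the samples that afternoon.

**When does that labeling recipe fall short?**

It falls short when histone peptides have been extracted from a gel. Phenyl isocyanate (PIC) at that strength then leaves some peptides unlabeled, dividing their signal and potentially obscuring rare marks. Such samples should receive a 5% stock for 90 minutes.

**Does she need to alter her sheet?**

She does not, because her digestion took place in buffer. Only the portion used for blotting entered a gel. She should have 10 µl of peptides at pH 8.5, add 3 µl of fresh 1% (v/v) PIC in acetonitrile under a fume hood, and leave them for 60 minutes at 37 °C. She then adds 8 µl of 1% trifluoroacetic acid, dilutes, and desalts.

**How can she confirm that it worked?**

She can allow +119.0371 Da as a variable N-terminal modification and compute labeled area over labeled plus unlabeled area for a few strong peptides. Unequal ionization makes this a relative guide. With little unlabeled signal, she can proceed to compare methylation.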